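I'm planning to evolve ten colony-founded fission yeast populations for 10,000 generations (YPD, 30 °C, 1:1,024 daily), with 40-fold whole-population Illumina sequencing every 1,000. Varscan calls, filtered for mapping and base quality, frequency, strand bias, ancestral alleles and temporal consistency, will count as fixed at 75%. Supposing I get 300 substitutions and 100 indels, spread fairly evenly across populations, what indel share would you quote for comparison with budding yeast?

Your counts give 100 indels among 400 fixed mutations, so the issue is whether the pipeline distorts that proportion in fission yeast. A 75% threshold relies on fixed alleles approaching 100% of reads, as they do in haploid budding yeast with its compact, mostly unique genome. Ordinary fission yeast strains share those properties. Diploidisation would hide heterozygous mutations, but it would remove both classes, and the even spread also argues against one unusual population or mutator dominating your total.

The more specific risk is that indels lose supporting reads through alignment bias, particularly in repeats, and so miss the threshold more often than substitutions. For a short indel within ordinary Illumina reads, that loss should be modest. Even if a fixed indel appears at 90%, you expect 36 of 40 reads against a cutoff of 30, and successive samples give further chances to detect it. Long repeats and larger insertions will fare worse, as they do in budding yeast. Missing a fifth of the indels would only move the true share to about 29%.

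Homopolymer slippage could add false indels, but such errors would have to reach 75%, be absent from the ancestor and follow a consistent trajectory. Few should pass all three tests, and the two yeasts have broadly similar AT content.

I would quote 25%, or one indel per three substitutions, with a rough 95% counting interval of 21 to 29%. Describe it as the small-indel share of fixed mutations in callable sequence, and compare it with haploid budding yeast evolution data filtered in the same way.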